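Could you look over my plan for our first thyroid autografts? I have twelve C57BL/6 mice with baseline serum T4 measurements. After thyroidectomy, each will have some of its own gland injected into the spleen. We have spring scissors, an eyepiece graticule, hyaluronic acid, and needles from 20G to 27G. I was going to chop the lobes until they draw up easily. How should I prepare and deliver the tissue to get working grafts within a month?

Stop cutting at about 0.7 mm. Fine chopping eases loading and seems good for oxygenation, but 0.2 mm pieces tend to disappear within a month, while 0.5–0.7 mm pieces persist. The spleen restores their blood supply in about two days, so cutting injury probably matters more than central hypoxia.

1. A week ahead, move the spleen under the skin, vessels intact, to ease injection.
2. Divide each lobe into about three pieces and trim them to 0.7 mm. Anything larger risks splenic bleeding.
3. Suspend 1.5 mg in 75–100 µL of 0.75% hyaluronic acid.
4. Use your 20G needle. Its bore is roughly 0.6 mm, but the tissue squeezes through without further trimming.
5. If your first mice bleed, change to 0.5 mm and 23G.

At four weeks, expect T4 near baseline, and count follicles every 50–75 µm through the spleen. The size evidence is thin and results differ between laboratories, so confirm colloid and intact epithelium in a few animals before committing all twelve.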